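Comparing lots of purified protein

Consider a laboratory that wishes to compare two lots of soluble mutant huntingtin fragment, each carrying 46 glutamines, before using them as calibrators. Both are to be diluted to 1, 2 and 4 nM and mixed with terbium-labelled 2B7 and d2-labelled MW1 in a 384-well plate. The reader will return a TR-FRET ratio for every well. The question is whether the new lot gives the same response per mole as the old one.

These concentrations are appropriate, and the comparison can proceed as designed. Low nanomolar samples cause trouble in a different huntingtin assay, the detection of aggregates by MW8/MW8 TR-FRET. There, recombinant huntingtin(1–97)-Q46 aggregates give no signal below roughly 40 nM monomer equivalents, and several hundred nanomolar to 1 µM is needed. The present analyte is soluble protein and the pair is 2B7/MW1, which works at 1 nM. Nothing calls for more protein or for a washed format.

Dilute both lots freshly in the same buffer, using low-binding tubes. Dispense each concentration in triplicate on one plate, beside buffer blanks. Add the laboratory's standard 2B7/MW1 mix from a single batch, incubate for the usual time, and read both emission channels.

Divide the acceptor signal by the donor signal for each well and subtract the mean blank ratio. Plot the result against concentration for each lot, then divide the slope for the new lot by the slope for the old. Accept the new lot if this quotient lies within the laboratory's usual tolerance, and otherwise assign it its own calibration factor.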